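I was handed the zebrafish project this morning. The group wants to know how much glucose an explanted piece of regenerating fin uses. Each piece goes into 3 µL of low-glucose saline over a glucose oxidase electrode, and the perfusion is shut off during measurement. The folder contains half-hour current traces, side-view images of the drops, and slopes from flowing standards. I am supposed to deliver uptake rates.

What does this electrode really see? It sees hydrogen peroxide, and nothing is flushing that away. If it piles up, current divided by slope will tell me that the fin eats less than it does.

Our rig might be fine. I'll find out with fin-free drops and a coated electrode without enzyme, matching volume, glucose, and timing. A small enzyme-free signal and accurate blanks, once I account for drying, would justify using the slopes.

Failing that, I need peroxide as its own variable, and hours of data to separate its clearance from glucose loss. I'll get the clearance constant kP by shutting off flow over plain peroxide solution. Then I'll subtract background, scale current by V(t)/V0 from the images, and fit a·exp(−kP·t) + c·exp(−kt).

The enzyme consumes glucose too, so the fin's constant is about k − S/(F·V0), with S my slope and F Faraday's constant. Multiplying by the remaining glucose, C0·V0·exp(−kt), gives uptake.

I can't assume this barely tested model suits fins, especially as it ignores cells destroying peroxide. I'll save drops for a separate glucose assay.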